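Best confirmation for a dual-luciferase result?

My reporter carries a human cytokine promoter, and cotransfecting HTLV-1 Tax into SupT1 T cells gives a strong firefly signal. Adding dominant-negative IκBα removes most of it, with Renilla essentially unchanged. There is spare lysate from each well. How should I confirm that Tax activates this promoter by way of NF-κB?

Most people would add ACHP or try M22, but these, like your IκBα construct, can make Tax protein unstable in T cells. Renilla won't reveal that.

Quantify Tax in the spare lysates, since the effect hasn't appeared in everyone's hands. If it has declined, make an uninhibited curve of reporter induction versus Tax protein, using less Tax plasmid and equal total DNA. At your blocked sample's protein level, take (measured fold induction − 1)/(predicted fold induction − 1), provided the prediction is comfortably above baseline. Roughly one means missing Tax could account for your result. Substantially less supports NF-κB acting downstream.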